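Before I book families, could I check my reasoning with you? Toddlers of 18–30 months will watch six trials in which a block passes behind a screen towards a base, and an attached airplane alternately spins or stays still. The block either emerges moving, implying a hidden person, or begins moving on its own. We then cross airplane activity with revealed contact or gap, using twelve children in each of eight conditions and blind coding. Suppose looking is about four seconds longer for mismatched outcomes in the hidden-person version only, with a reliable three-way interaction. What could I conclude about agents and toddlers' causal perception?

Looking-time methods were developed with infants, who stay put, attend to a repeated display and tend to look longer when it violates an expectation. Toddlers can wriggle away or lose interest, so it is fair to ask whether their looking still carries that meaning. However, six trials with a spinning toy is a modest demand, and restlessness would mainly add noise. To create your result, it would have to vary with the combination of contact, airplane activity and the block's entrance. That is unlikely.

The method also relies on outcomes being comparable in visual interest. A spinning airplane could easily attract several extra seconds, and a gap might attract some too. Your crossing handles this, because spinning with a gap and stillness with contact contain the same ingredients as the two matched outcomes. Simple preferences for those ingredients, or for one entrance, cannot produce the interaction.

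Finally, the manipulation relies on children reading the entrance as you intend. Inferring a hidden mover is well within reach at this age, although you do not measure that inference directly. A self-starting block might itself seem animate, or its onset might distract from the outcome. Distraction would have to erase the expectation despite six exposures, which seems less likely if attention during those trials is similar. The possible animacy mainly affects how you describe the contrast.

You could conclude that toddlers expect contact and activation to go together when the block's motion is consistent with a hidden person's action, and that this expectation is weaker or undetected when it starts by itself. The reliable three-way interaction supports that difference directly. This supports the view that implied agency helps toddlers interpret a predictive sequence as contact causation, without showing that they represented a person specifically or can never perceive causation without one. I would go ahead and book the families.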